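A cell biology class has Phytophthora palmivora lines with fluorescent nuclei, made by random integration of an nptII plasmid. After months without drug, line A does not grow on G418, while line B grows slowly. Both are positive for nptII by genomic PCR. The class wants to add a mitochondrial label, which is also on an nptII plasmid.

Question 1. Does the PCR result exclude G418 selection?

No. Fresh nptII can confer resistance even when a fully silent copy remains.

Question 2. Which line is the better candidate?

Choose A. The slow growth of B suggests incomplete silencing, which gives many false positives.

Question 3. What must be shown before transforming it?

RT-PCR must detect no nptII transcript, with actin and a resistant line as controls. Protoplasts given no plasmid must regenerate well without G418 and form no colonies on it. These checks are essential because the limited evidence comes from P. sojae.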